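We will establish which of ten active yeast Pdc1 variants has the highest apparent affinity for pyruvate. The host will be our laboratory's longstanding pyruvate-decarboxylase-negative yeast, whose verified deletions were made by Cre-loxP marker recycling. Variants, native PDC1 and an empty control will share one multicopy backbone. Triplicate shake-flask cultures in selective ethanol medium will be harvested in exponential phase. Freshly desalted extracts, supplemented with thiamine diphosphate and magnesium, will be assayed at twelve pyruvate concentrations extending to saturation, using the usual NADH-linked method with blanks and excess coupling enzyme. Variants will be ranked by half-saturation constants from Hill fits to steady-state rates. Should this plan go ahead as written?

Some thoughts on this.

The first issue is whether anything besides the variant could cause pyruvate-dependent NADH oxidation. Residual Pdc5 or Pdc6 would do so, but the host is decarboxylase-negative with verified deletions. Yeast has little NADH-linked lactate dehydrogenase activity, and the empty vector extract would expose this or any other background across the pyruvate range. Desalting removes endogenous substrates that might add to it.

The strain's history deserves a thought, because repeated Cre recombination can rearrange chromosomes, and long-maintained decarboxylase-negative strains can acquire suppressors. Such changes could affect growth or expression, but every variant shares the host, and a half-saturation constant measured in an extract should be largely independent of enzyme abundance. The same argument covers variable plasmid copy number. Growth on ethanol avoids the host's glucose sensitivity and meets its need for two-carbon compounds.

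Real activity could be underestimated if cofactors were lost during desalting or the coupling reaction became limiting. Added thiamine diphosphate and magnesium address the former, and excess alcohol dehydrogenase addresses the latter while outcompeting other enzymes for acetaldehyde. Fresh extracts limit decay, and all ten variants are already known to be active.

Finally, Pdc1 is activated by pyruvate, producing a lag and sigmoidal kinetics that would make early rates and simple hyperbolic fits misleading. Steady-state rates and Hill fits accommodate both features. Twelve concentrations reaching saturation should constrain the midpoint, and independent triplicates will indicate which variants are too close to separate. That midpoint combines activation, binding and catalysis, which is appropriate when the stated aim is apparent affinity.

None of these concerns seems likely to distort the ranking. With good confidence, the plan should go ahead as written.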